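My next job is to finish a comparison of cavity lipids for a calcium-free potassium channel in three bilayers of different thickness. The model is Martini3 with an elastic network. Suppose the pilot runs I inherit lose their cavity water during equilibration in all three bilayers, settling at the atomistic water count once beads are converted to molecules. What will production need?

I would worry if the coarse-grained cavity remained hydrated while its atomistic counterpart emptied. That happens in calcium-free Aplysia BK, where membranes differ in the wet pore yet look almost alike with water forced out, so each deserves an added dry run.

Here, though, every pilot dries unaided and agrees with the atomistic water count. A restraint against water would have nothing to correct. I will extend the existing setups to tens of microseconds per bilayer and compare headgroups, tails and distinct lipids directly, with uncertainties from independent replicas.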